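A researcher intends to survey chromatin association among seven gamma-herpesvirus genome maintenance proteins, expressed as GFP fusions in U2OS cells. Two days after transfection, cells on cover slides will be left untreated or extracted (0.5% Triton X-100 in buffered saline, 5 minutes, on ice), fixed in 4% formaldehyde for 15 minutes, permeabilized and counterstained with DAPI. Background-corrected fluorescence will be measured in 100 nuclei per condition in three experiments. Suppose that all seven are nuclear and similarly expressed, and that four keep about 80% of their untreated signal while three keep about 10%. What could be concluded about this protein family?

What I am measuring is GFP that stays in a nucleus after its membranes have been dissolved, so I should ask what I would see if nothing were bound. Soluble protein would diffuse out within minutes, leaving little signal. Could five cold minutes be too short, or could GFP itself stick? Either would have to hold back most of a protein to explain 80% retention. Yet three fusions with the same tag, location and expression fall to 10% under identical treatment. That shows the extraction works and puts general background retention at about 10% or less. Size differences might affect escape, but are unlikely to produce such a clean eightfold split.

I also wonder whether the retained proteins could be in aggregates or attached to other insoluble nuclear structures. Detergent resistance alone cannot identify the binding partner. However, this would have to account for most of the signal in four proteins whose normal job involves tethering viral genomes to chromosomes, so chromatin is the likelier explanation. Comparing the images with DAPI should reveal gross aggregates or nucleolar accumulation, and release by nuclease would strengthen the assignment.

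I would conclude that tight nuclear retention is not uniform across this family. Four proteins are largely detergent resistant, consistent with stable chromatin association, while three are mostly soluble or loosely bound in these predominantly interphase U2OS cells. Those three may still bind chromatin transiently, during mitosis or when viral episomes are present.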